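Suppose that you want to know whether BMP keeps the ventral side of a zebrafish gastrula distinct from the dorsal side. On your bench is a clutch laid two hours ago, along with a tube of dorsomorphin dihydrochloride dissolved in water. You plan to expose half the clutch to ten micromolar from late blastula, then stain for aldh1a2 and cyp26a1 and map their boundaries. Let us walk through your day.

Your most important move comes before you open that tube: you remove the chorions. You will be tempted to leave them, since they protect the embryo and we expect small molecules to slip through. Yet with this salt, at this dose, enclosed embryos reportedly show much less dorsalization. You could see normal boundaries and wrongly dismiss BMP.

Start by coating dishes with 1% agarose in E3, so that the embryos will not stick. Keep the coat thin, or it will dilute your drug. At three hours, place the whole clutch in pronase at 0.5 milligrams per millilitre. Watch while you swirl, and when the first chorions collapse, wash three times in E3. From here on, the embryos stay submerged and travel in a wide, fire-polished glass pipette. Have spares ready.

Your stock is ten millimolar, kept in aliquots at minus eighty. Five microlitres in five millilitres of E3 makes ten micromolar, and the control dish receives water. At sphere to dome, just after four hours, add about thirty embryos per dish with as little liquid as possible. Leave them in the dark at 28 degrees. When they reach 85% epiboly, fix them overnight in 4% paraformaldehyde at four degrees, then wash them and store them in methanol.

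What should you see? The shift will be moderate. Dorsal aldh1a2 should stretch ventrally, and the ventral domain of cyp26a1 should vanish. Do not confuse that domain with expression at the margin or in anterior neurectoderm. Let a few siblings grow on to show elongation and tail defects. If the response disappoints, check chorion removal before increasing the dose and risking other targets.

I should add that this lesson rests on one laboratory's observation, without numbers or a tested mechanism. It does not establish anything about the free base in DMSO. To test your own formulation, divide a clutch four ways, with chorions on or off and drug or vehicle, and score how often and how severely they dorsalize.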